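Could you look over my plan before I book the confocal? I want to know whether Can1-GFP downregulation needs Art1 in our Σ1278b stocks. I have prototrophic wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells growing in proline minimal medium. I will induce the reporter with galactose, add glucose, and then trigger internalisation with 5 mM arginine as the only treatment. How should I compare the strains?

A hasty score could count Can1 still travelling to the surface as internalised protein, so allow a full hour in 3% glucose before treatment. Otherwise, your design needs no adjustment.

Proline becomes a problem when cycloheximide is the trigger, because Can1 then appears to enter cells without Art1 or Bul1/2. Your only treatment is arginine, whose transport exposes the site that Art1 recognises. Keep your medium and make the ordinary comparison.

Divide each culture after the glucose hour, add arginine to one portion, and image both portions at matching times over about three hours. Use identical microscope settings throughout. On each cell, place one ellipse around the plasma membrane and a concentric one just within it. Divide the mean membrane signal by the mean internal signal.

Expect that ratio to fall in the wild type and stay high in the Rsp5-deficient control. If deleting ART1 prevents or weakens the fall, conclude that Art1 contributes to arginine-induced removal. Comparing art1Δ with the triple mutant will show whether Bul1/2 account for any remainder.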